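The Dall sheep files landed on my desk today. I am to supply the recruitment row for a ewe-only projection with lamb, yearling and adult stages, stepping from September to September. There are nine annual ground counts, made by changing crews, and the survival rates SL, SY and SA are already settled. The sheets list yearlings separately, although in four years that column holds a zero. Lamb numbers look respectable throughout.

Those zeros bother me. With similar coverage, female yearlings should number about half the previous lambs times their survival. Shortfalls are only indirect evidence, but I suspect that crews put varying numbers of yearlings, young rams included, among the ewes.

I therefore need a denominator that ignores who went in which column: R = lambs / (ewes + every yearling), calculated annually. My model must then rebuild that same group. It holds A adult and Y yearling females, so female lambs at that census are 0.5 × R × (A + 2Y). The second Y stands in for males, assuming crews meet both sexes equally.

I'll try an imaginary herd of 150 ewes, 25 yearlings of each sex and 70 lambs. R is 0.35. Multiplying by adults gives about 53 lambs, adding yearling females gives 61, and only adding them again gives 70.

My row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], with the following September's R. I'll annotate the first entry as bookkeeping for next year's nonbreeding yearlings, so nobody deletes it.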